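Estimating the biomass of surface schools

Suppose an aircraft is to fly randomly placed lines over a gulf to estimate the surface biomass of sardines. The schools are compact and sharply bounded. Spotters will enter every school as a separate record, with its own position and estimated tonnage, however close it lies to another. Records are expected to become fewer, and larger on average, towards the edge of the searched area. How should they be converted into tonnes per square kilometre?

A shift towards fewer, larger sightings needs care when observers choose which loosely clustered schools belong together. In aerial tuna surveys run that way, sightings can decline with distance while the summed schools and biomass hardly change. Scaling up the biomass then risks correcting for fish that are already in the records.

In this survey, however, one record is always one school. The unit has the same definition at every distance, so fewer records means fewer schools recorded. With randomly placed lines, schools should be equally common near and far, and the decline can be read as a loss of detection. Ordinary distance sampling applies.

First, calculate the perpendicular distance to each school and inspect the histogram. Check that the spotters have a clear view of the line, and choose a truncation distance w that removes the sparse outer tail.

Second, fit half-normal and hazard-rate detection functions with the logarithm of school biomass as a covariate. This covariate matters because large schools remain visible farther away. Multiplying school density by the uncorrected mean size of the schools seen would overstate biomass. Compare the models by AIC and examine their fit, especially near the line.

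Third, obtain each school's probability of detection, p, averaged over distances from zero to w for a school of its size. With b as its biomass and L as the total line length, calculate:

Biomass density = Σ(b/p) / (2wL).

Biomass in tonnes and distances in kilometres give tonnes per square kilometre. The estimate refers to schools at the surface and assumes that those on the line are seen.

Finally, resample whole transects, refitting the model each time, to obtain a confidence interval.

For these sardines, fit the detection function with school size as a covariate and report the corrected surface biomass.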